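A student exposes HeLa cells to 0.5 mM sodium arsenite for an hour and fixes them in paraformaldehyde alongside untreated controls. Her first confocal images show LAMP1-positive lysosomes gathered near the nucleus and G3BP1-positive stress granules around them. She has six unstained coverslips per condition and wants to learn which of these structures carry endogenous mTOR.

A compartment's specific signal depends on both the mTOR present and the antibody's ability to detect it there. Detection differs by compartment: Cell Signaling 7C10 reveals lysosomal mTOR, while Santa Cruz sc-1549-R reveals granule mTOR. A dark compartment may therefore contain mTOR, so mapping both takes both antibodies. Since both are rabbit, they need parallel coverslips. In each condition, pair 7C10 with LAMP1 and sc-1549-R with G3BP1. Since detection efficiencies are unknown, compare each signal only with its own nearby cytoplasm. This selectivity rests on qualitative evidence, so verify both signals by mTOR knockdown.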